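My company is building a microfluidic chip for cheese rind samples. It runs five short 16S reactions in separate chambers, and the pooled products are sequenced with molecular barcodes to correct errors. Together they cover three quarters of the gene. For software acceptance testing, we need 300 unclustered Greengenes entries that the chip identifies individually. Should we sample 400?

You will probably need more than twice that. Error correction cannot separate references that differ only outside your amplicons. Even six perfect regions covering 80% leave only about 40% of these entries unique, against roughly 20% for V4.

Your five regions need their own count. Amplify the full database computationally, group entries by their combined read sequences and failed reactions, and find p, the fraction that amplify and match no other. For 99% assurance, choose the smallest N with Np − 2.33√(Np(1−p)) ≥ 300. If p is 0.35, draw about 955.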